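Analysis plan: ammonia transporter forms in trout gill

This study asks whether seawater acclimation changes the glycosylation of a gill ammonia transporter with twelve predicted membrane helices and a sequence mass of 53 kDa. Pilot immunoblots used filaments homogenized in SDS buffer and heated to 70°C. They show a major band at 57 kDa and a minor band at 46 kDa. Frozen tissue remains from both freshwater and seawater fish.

Band identity will be established before groups are compared. Size alone is inadequate, because glycosylated multipass monomers can migrate below sequence mass, and hot SDS can convert most of the protein into a discrete aggregate about a quarter higher. Lowering the temperature to 65°C would not ensure protection.

The primary check will compare paired portions of tissue on one gel. One will follow the pilot procedure. The other will be disrupted by freeze-thawing with protease inhibitors, and its membranes pelleted at 100,000 g for 30 minutes at 4°C. These will be extracted overnight at 4°C in buffered saline with inhibitors and 1% dodecyl maltoside, cleared by centrifugation, and denatured overnight in reducing SDS buffer at room temperature.

Bands that increase at the expense of lower bands in the pilot procedure, and accumulate in mild extract over 0 to 2.5 hours at 37°C, will be classed as probable aggregates. Unaffected bands will remain candidate modified forms. Size cutoffs will come from this comparison, since spacing may differ between proteins. Glycosylation will then be assessed in mild extracts denatured at 37°C, using Endo H, PNGase F and mock digestions.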